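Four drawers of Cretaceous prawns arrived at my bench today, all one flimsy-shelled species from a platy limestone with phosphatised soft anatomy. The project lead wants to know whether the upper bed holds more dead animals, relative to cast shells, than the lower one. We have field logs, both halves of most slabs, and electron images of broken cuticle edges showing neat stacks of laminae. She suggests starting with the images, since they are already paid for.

Those images can't answer her question. The idea that intact laminae mark a carcass comes from thick-shelled lobsters. Thin prawn moults can keep the whole stack, fine inner laminae included, so I would risk counting cast shells as deaths even by writing "probable". I need to classify whole animals.

First I'll check whether comparable prawns routinely preserve muscle, separately for each bed. This matters most, because poorer preservation in one bed could masquerade as more moulting. If muscle is rare there, I have only disarticulation and burial context, and many specimens will stay unassigned.

Next I'll search both halves of each slab for muscle in visible light and at 365 nm. Ultraviolet should also reveal nearly transparent moults that I might overlook. Glow alone proves nothing, since cuticle and muscle both luminesce.

For bodies that look empty, I'll collect emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. I'll divide each by its maximum and compare it with definite muscle and cuticle from this limestone. Muscle may add a broad band around 500–700 nm, but that could be site-specific, so my own references decide.

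Then I'll score articulation. A missing carapace with sternum, limbs and pleon still connected suggests moulting. Decay tends to loosen the carapace and then part the whole cephalothorax from the pleon. Exposed corpses lose carapaces too, so the logs must show quiet water and quick covering by sediment or mats.

Specimens with muscle become carcasses. Well-exposed ones lacking the expected muscle become moults, most securely with selective carapace loss. The others remain indeterminate. I'll record my grounds for each and report all three counts per bed.

Only then will I reopen the images. Lamination has been checked in very few prawn moults, so any cuticle feature needs testing against my independently sorted groups. I won't judge thickness from those uneven broken edges.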